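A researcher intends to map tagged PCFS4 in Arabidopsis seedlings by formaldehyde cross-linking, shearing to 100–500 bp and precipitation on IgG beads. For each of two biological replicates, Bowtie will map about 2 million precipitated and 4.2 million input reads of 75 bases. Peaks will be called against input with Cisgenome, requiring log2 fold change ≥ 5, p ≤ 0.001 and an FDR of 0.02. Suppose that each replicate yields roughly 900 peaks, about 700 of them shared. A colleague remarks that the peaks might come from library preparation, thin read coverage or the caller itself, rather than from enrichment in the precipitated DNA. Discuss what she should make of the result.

Thin coverage is the easiest suggestion to size up. Across roughly 120 Mb, a 300 bp window averages about five precipitated reads and ten input reads. After depth normalisation, a log2 change of 5 means 32-fold enrichment, or roughly 150 precipitated reads in a typical window. A chance dip in input could inflate an individual ratio, but would rarely recur in an independent replicate. Two random sets of 900 peaks would share around ten sites, against 700 here. Low depth mainly costs her weak peaks, and the caller is unlikely to invent such large, repeated differences.

Library bias deserves more thought because it can reproduce. Mappability and shearing effects largely cancel against input, but precipitated DNA is scarcer and often amplified more, so PCR bias may not cancel fully. Still, that residual is typically a few-fold, well short of 32-fold, and isolated PCR jackpots should differ between libraries. Real peaks will show many distinct read starts on both strands.

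The remaining difference is that input never touches the beads. Chromatin that sticks to IgG or the matrix would be truly enriched in the precipitate without depending on PCFS4. That could explain some sites, though probably not hundreds at this threshold.

She should treat the roughly 700 shared peaks as real enrichment in the precipitated DNA and as strong candidate PCFS4-associated sites. The colleague's explanations are unlikely to account for them. An untagged precipitation would address the separate question of which sites depend on PCFS4.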